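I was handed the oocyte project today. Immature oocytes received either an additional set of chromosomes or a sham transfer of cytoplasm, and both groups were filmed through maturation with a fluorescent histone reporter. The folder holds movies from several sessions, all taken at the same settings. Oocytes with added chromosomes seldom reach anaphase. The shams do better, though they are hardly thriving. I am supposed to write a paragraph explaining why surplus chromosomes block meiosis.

I should mature both kinds of oocyte without filming before I explain anything. Matching the settings cancels the harm of observation only if both are equally vulnerable, and the transfer may have changed that. Extra labeled chromatin might increase light damage, although that is an untested guess. Agreement between sessions is no comfort, since heightened sensitivity would show up every time.

The sluggish shams bother me, so I will look up our normal incubator maturation rate. Even a match would leave the question open, though.

For each new batch, I will send half the recipients and half the shams to the microscope and leave the rest in the incubator, keeping reporter injection, fusion, medium and timing alike. I will score polar bodies in all four groups together, then make spreads, because extrusion can happen without segregation.

The deciding number is the sham proportion dividing minus the recipient proportion among unfilmed oocytes. Whatever gap survives there belongs to the transfer. If only the filmed gap remains, and the unfilmed confidence interval rules out anything meaningful, the failure depends on imaging.

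For now I will write, "Fewer recipients entered anaphase under live imaging, possibly because they tolerate it less well."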